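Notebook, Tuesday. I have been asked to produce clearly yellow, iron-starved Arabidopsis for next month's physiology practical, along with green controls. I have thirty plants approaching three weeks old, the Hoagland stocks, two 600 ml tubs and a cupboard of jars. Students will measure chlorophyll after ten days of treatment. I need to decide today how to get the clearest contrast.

My instinct is to pack fifteen into a tub so that they use up stray iron. But they would also be splitting the manganese and zinc, and those metals, drawn in by the iron-uptake machinery, seem to account for some of the yellowing. With only 40 ml apiece, I would probably get greener plants.

So I will use the jars, giving every plant, controls included, its own 400 ml. Only iron comes out of the starvation recipe, and manganese and zinc stay undiluted. I cannot predict the contrast in our chamber, so I will check young-leaf chlorophyll before class.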